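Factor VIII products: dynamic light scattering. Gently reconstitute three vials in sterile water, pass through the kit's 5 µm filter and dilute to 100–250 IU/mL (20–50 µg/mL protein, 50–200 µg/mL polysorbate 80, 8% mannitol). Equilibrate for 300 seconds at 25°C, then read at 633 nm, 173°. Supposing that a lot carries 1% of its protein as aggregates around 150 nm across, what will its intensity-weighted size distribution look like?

I start from the fact that scattering scales with mass concentration times particle mass. Factor VIII is roughly 12 nm across, so a compact 150 nm aggregate weighs about as much as 2,000 monomers. Interference within a particle that size cuts its backscatter to around 40%, leaving 1% of the protein scattering roughly eight times as much as all the monomer. Loose aggregates would be lighter and might only match the monomer signal, but would still be conspicuous.

Could the stabilizers produce a similar large-particle peak? Polysorbate 80 is above its critical micelle concentration, but its micelles are only about 10 nm across. At these concentrations I estimate that they scatter on the same order as the monomer and merge with its peak. Imitating aggregates would take degraded surfactant or undissolved material, and I see no particular reason to expect either in freshly, gently reconstituted product. A matched formulation blank would show the background.

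Mannitol is tiny, but at 80 mg/mL it also scatters roughly as much as the monomer. It is well below its solubility limit, so that signal belongs near or below 1 nm. Together, the excipients reduce the aggregates' share of the intensity without hiding them, and the 5 µm filter will let 150 nm particles through.

I therefore expect a prominent, probably dominant peak around 150 nm, a smaller peak around 10–15 nm containing both monomer and micelles, and possibly a mannitol feature near 1 nm. As a rough estimate, the aggregate peak would hold 70–85% of the intensity if the particles are compact, or nearer a third if they are loose. The lot should be visibly aggregated by this measurement, with a peak area that greatly overstates the 1% mass fraction.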